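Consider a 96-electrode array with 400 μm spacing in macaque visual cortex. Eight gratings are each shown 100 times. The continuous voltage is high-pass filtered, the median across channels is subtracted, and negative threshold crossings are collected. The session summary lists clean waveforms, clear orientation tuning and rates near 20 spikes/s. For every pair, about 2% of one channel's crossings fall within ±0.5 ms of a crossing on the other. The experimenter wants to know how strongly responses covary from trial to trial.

Compute the spike count correlations directly from the crossings already in hand.

Detection needs more care when background voltage shared between electrodes survives median subtraction and pushes several channels across threshold together. Those events inflate correlations even when waveforms look normal, and the remedy is to whiten the voltages across channels before thresholding, using a covariance estimated with spikes excluded. That problem shows itself as an excess of nearly simultaneous crossings. The fraction expected by chance is roughly the other channel's rate times the window width, here 20 spikes/s × 0.001 s = 2%. These pairs are already at chance, so there is no excess for whitening to remove.

The analysis therefore proceeds as usual.

1. Choose one counting window relative to stimulus onset, and count each channel's crossings in it on every trial. Report its length, because correlations depend on it.
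2. For each channel and grating, subtract the mean count and divide by the standard deviation. This keeps similar tuning from being mistaken for shared variability.
3. Pool the standardized counts across gratings and calculate the Pearson correlation for each pair, r = cov(z₁, z₂)/(s₁s₂), where s₁ and s₂ are the standard deviations of the pooled values.
4. Plot the standardized counts in trial order. Slow drift common to two channels can raise their correlation, so if you see any, also report the result after removing the trend.
5. Average the correlations in bins of electrode distance. Give firing rates alongside them, since low rates tend to lower measured correlations.

The result can be read as shared neural variability. Describe it as a multiunit correlation, because each electrode pools several neurons and may give higher values than isolated cells would.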